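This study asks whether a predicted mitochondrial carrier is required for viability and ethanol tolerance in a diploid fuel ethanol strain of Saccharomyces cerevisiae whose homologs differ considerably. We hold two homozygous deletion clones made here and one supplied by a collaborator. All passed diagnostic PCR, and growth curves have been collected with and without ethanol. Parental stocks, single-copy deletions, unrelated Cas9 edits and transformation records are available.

**Rationale.** Concordant clones will not settle either question. All could share chromosome-scale loss of heterozygosity (LOH), induced by editing or selected because it permits survival. Diagnostic PCR would miss it, and its prevalence is not established.

**Primary analysis.** Before interpreting growth, we will tabulate clones recovered per attempt and sequence every null, its immediate parent and the control edits. At parental heterozygous positions, we will plot alternate/total reads genome-wide and closely around the target. Runs departing from 0.5 to 0 or 1 will be scored as LOH. Copy number will be 2 × window depth / median nuclear depth in 500-base windows.

**Attribution.** We will compare tract endpoints and retained haplotypes. Similar rates in controls will implicate the procedure, and restriction to nulls will suggest selection.

**Decision rules.** We will report dispensability under the tested conditions only for nulls retaining parental heterozygosity without other suspect changes. If all show large LOH, essentiality will be reported as unresolved and tolerance as confounded. We will then repress a covering copy in a verified heterozygous background, sequence survivors, and assay tolerance against matched add-backs.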